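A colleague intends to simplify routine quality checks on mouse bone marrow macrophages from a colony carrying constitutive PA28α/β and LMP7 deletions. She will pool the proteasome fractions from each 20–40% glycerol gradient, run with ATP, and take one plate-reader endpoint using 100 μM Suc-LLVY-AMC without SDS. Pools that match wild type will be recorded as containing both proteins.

This plan would pass PA28-deficient cultures. Although PA28 strongly activates purified cores, its absence scarcely affects cleavage in these fractions, and pooling will not change that. LMP7 deletion reduces the gradient signal without reducing core abundance, but labs disagree, with unchanged or much greater activity in other preparations.

She should test her pooled assay on blot-confirmed wild-type and knockout cultures, using equal protein and independent repeats. It can serve as a preliminary screen only for a knockout that separates consistently. She should record each protein as present only after blotting for it.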